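Ammonium acetate and cyanoborohydride turn ketones in natural organic matter into amines that a mass spectrometer can pick out. As the dose rises, labelling climbs and then, for unknown reasons, falls almost to the level of an underdose.

Vessels cultured in chips respond comparably to medium from tumour cells. One-third makes them usefully tumour-like, but larger shares disrupt flow, probably by overstimulating them. Each method delivers most at an intermediate dose.

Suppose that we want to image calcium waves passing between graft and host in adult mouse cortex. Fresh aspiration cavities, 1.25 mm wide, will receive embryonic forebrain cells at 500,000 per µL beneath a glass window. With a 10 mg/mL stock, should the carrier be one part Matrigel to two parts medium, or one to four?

This is another choice of dose in which the larger only seems safer. Matrigel is the input, and continuous tissue is the yield. Although 1:2 satisfies the usual firm-gel guideline, it can produce irregular grafts separated from the host by gaps, so absent waves might be mistaken for an inability to connect. The reason is unsettled, and the effect is not seen everywhere.

1. Begin with cold 1:4, which can set adequately here at about 2 mg/mL.
2. Fill after bleeding stops, and wait 10–30 minutes before fitting the window. Liquid at ten minutes may just need longer.
3. Before the imaging series, check 1:4 against 1:3 and 1:5 at two weeks, choosing by consistent size and unbroken borders.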